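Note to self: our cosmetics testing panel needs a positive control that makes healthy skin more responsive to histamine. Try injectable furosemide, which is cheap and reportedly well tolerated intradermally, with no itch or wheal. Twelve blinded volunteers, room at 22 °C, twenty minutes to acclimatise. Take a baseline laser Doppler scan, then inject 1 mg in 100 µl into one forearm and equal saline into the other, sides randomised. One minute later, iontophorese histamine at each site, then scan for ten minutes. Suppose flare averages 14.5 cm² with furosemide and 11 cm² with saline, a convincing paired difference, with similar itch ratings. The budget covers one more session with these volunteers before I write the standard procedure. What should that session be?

The extra 3.5 cm² is convincing as a difference, but a positive control has to increase the response to histamine, and so far every injected site has also received histamine. The only baseline was taken before the needle went in.

Needle trauma and 100 µl of distension both raise blood flow, but saline matches them. The iontophoresis current can dilate vessels too, equally on both sides. Randomisation and acclimatisation deal with arm differences and temperature. Both solutions are roughly isotonic, so a large change in histamine delivery seems unlikely, and itch ratings are too coarse for their similarity to settle anything.

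What saline does not match is the contents of the ampoule. Furosemide can relax vessels, and it is kept dissolved with sodium hydroxide at around pH 9. An alkaline bleb could excite nociceptors and produce its own axon reflex flare, which would still be developing during your scan. The absence of itch or wheal does not exclude that, because laser Doppler measures perfusion, which can rise without either, although results differ between labs on whether furosemide produces a flare of its own.

It is tempting to spend the session on a pH-matched vehicle. However, that would only tell you which ingredient is responsible, and either would serve if it truly sensitised skin. What would sink the procedure is an injection that simply adds its own flare, and a straight repeat would miss that as well.

Use the session to cross furosemide or saline with histamine or histamine-free iontophoresis, at four well-separated, randomised sites per volunteer, keeping the current, timing and blinding unchanged. Compare integrated perfusion as well as area, since overlapping flares do not add neatly in square centimetres. Adopt furosemide only if the increment due to histamine is clearly larger after it than after saline. I think a direct injection flare is somewhat more likely than true sensitisation, and I am confident this is the comparison you need before writing the procedure.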